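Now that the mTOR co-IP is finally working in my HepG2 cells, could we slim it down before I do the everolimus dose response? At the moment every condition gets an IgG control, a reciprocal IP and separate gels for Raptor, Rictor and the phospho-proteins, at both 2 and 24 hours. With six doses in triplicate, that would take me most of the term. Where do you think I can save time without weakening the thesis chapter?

Yes. The biggest saving is to run the full dose response on lysates and reserve co-IP for vehicle and three doses. Keep all three biological replicates, since the chapter's statistics rest on them.

1. Run the phospho-blots first. Use S6K T389 and AKT S473, with their totals, to choose low, intermediate and saturating doses for fresh co-IPs.
2. Run the series at 24 hours and trim the 2 hour co-IP to vehicle and top dose, still blotting for both partners. Everolimus can reduce Rictor as well as Raptor recovery that early, even with AKT S473 unchanged, because co-IP measures association that survives lysis. This may not hold in HepG2 with your buffer, so add the other two doses only if Rictor drops.
3. Use one IgG control per batch, made from pooled lysate, provided your background has been consistently low.
4. Make the reciprocal IP a single validation figure, with vehicle and top dose at 24 hours, plus 2 hours if Rictor falls early.
5. Read mTOR, Rictor and Raptor from one gel. At roughly 290, 200 and 150 kDa, they separate on a 3 to 8% Tris-acetate gel. Try cutting the membrane or two-color detection on a spare sample first.

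That leaves seven IPs per replicate, or 21 plus the reciprocals (27 with the extra early doses), which should take about three or four weeks. Stagger dosing so both time points are harvested together, and normalize each partner to recovered mTOR, then to its matched vehicle.

Save input from every IP. You'll need it to show that less Rictor in the pulldown reflects reduced association rather than reduced expression.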